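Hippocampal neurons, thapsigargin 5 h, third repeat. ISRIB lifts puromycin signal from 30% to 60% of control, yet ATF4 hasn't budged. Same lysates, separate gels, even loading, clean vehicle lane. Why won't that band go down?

My best bet is that ISRIB is working, since in stressed primary neurons it can partly restore translation while leaving ATF4 nearly intact. This may not hold in every culture, so check it in yours.

These are the causes I'd consider, likeliest first.

1. Neuronal ATF4 is resisting ISRIB. The reason is unsettled, but ISRIB loses effectiveness when phospho-eIF2α is high, so the remaining stress may still saturate ATF4 induction. Titrate thapsigargin down and keep ISRIB at about 200 nM, since more rarely helps. If you've been adding ISRIB late, give it 30 minutes before thapsigargin.

2. Five hours is late enough to blur the effect. ATF4 mRNA rises during ER stress, and extra transcript can offset less efficient translation. Harvest at about two hours, and check the mRNA by qPCR if only the early point responds.

3. The band is another stress-induced protein. This is less likely with a clean vehicle lane, but if the antibody isn't knockout validated, try one that is. ATF4 usually runs at 45 to 50 kDa.

Rather than a fourth identical repeat, try 10, 30 and 100 nM thapsigargin alongside your usual dose, each with and without ISRIB, at two hours. Include vehicle, your usual five-hour pair, and a well given your usual thapsigargin after pretreatment with a PERK inhibitor, such as 0.5 to 1 µM GSK2606414. Run the five-hour pair in HEK293 cells too, or co-stain ATF4 and MAP2 to compare neurons with neighboring glia.

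If ATF4 falls in HEK293 cells or glia but not neurons, it's the cell type, so judge ISRIB by puromycin. If it falls only at lower doses, stress strength is the explanation. If it falls at your usual dose but only early, it's timing. If the band survives PERK inhibition despite restored translation, question its identity.

Before using more neurons, run a twofold dilution series of your existing lysates with a short exposure, because a saturated signal can hide a real drop. If you also probe phospho-eIF2α, don't expect it to fall, as ISRIB acts downstream. Should you need ATF4 suppressed at your current dose and time, fall back on the PERK inhibitor or ATF4 knockdown.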